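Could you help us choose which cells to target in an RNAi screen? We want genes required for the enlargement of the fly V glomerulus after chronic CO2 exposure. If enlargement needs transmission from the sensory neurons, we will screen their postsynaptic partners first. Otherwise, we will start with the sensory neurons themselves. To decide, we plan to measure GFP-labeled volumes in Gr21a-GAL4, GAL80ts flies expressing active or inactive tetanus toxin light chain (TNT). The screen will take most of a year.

Your choice depends on silencing those neurons without wrecking their axons. TNT can cause damage even when restricted to adults, particularly young ones expressing a lot of it. After a week or more at 30°C, injury could conceal enlargement and send you into the wrong cells. Inactive TNT would not expose the mistake, since it lacks both effects.

1. Raise the crosses at 17°C and hold the adults there for about eight more days. Do not skip this wait, because it makes them less susceptible.
2. Induce at only 27.5°C for about four days, delivering CO2 or air during that time. Dissect near day 12, and treat both genotypes identically. Any longer induction needs separate validation.
3. Before the main run, try a few ages, temperatures and durations around those values. They derive from one receptor class and reduce damage without guaranteeing its absence. Have someone unaware of genotype score axon beading, fragmentation and loss. If these appear, go older, cooler or shorter.
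4. Image CO2 responses in projection neurons to verify the block, since residual release could also misdirect your screen. Adopt the weakest induction that stops output.
5. In the main run, calculate each fly's volume divided by the median for air-exposed flies of its genotype. Compare enlargement between genotypes, and examine raw air volumes for baseline differences.
6. Confirm that the inactive controls enlarge. If they do not, you cannot make the decision from this experiment. In particular, this schedule misses plasticity restricted to the first days of adulthood.

If growth survives a verified block, begin with the sensory neurons. If it disappears while the axons look healthy, begin with their partners. In that case, include neuropeptide receptors as well as acetylcholine receptors, because TNT can interrupt both kinds of release.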